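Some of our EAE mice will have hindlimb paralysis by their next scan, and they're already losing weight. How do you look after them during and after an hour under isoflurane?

Keep them warm, hydrated and as lightly anaesthetised as the scan allows. Weigh and score each mouse that morning against your protocol's humane endpoints, and don't scan one with laboured breathing or marked dehydration. Agree the plan with your vet beforehand.

Don't fast them. Give about 10 to 20 ml/kg of warmed saline subcutaneously, apply eye lubricant, and gently express the bladder if it's full. Induce with about 3% isoflurane and maintain at 1 to 1.5% in oxygen-enriched air, remembering that sick mice often need less. Aim for roughly 80 to 120 breaths per minute and a rectal temperature of 36.5 to 37.5 °C. Pad the hindlimbs, and keep heaters off bare skin. If breathing slows, reduce the isoflurane, and stop if it doesn't promptly recover or they gasp.

Recover them in a warmed cage, watching until they're alert and moving as they did before. Paralysed mice can't easily escape heat, so check for overheating. Return them to familiar cagemates with soft bedding, wet mash and hydration gel on the floor. Introducing these foods a few days early helps them accept them.

Recheck that evening and next morning, then continue daily weights and twice-daily checks for urine retention and scald. Call the vet about slow recovery or failure to eat. For the frailest, shorten the session and run essential scans first.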